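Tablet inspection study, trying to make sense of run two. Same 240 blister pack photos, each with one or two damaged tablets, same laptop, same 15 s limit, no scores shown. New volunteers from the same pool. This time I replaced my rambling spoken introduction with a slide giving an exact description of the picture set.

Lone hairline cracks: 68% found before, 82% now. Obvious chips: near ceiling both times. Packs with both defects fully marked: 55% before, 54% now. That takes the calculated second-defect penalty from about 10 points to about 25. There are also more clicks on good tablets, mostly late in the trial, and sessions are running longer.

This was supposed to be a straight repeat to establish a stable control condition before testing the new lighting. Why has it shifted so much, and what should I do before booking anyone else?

The slide is the likeliest cause. If it said every pack has one or two damaged tablets, volunteers now know that finding nothing means they've missed something. They keep looking, then click their best guess as time runs out, giving more lone cracks, late false clicks and longer sessions. On double packs, the obvious chip fulfils the guarantee, so they stop as before. The penalty grew because its baseline rose, while finding both stayed level.

Before booking anyone, compare the slide with what you used to say, then check your logs:

- Count trials ended early with no clicks. These should have nearly vanished in run two, with most missed lone cracks running to the 15 s limit.
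- Split false clicks by pack type. The extra ones should fall mainly where nothing had yet been found.
- Compare time spent after clicking a chip, which should be similar across runs.
- Rescore both runs at an earlier cutoff, such as run one's typical give-up time. Much of the lone-crack advantage should disappear.

If those don't fit, look at individual results and confidence intervals, since a few persistent guessers can shift a small sample. Ask a few volunteers what they understood, too.

For the lighting study, I'd add undamaged packs, around a quarter to a third of trials, so that finding nothing is a legitimate answer. Use fixed wording such as "Packs may have no, one or two damaged tablets. Mark all the damage you see, then press Done." If you can't add photos, still leave zero open: "Each pack has up to two damaged tablets, so you may find none, one or two." Without feedback, people are unlikely to work out that every pack is damaged, because a pack with a missed crack looks undamaged.

Pilot that with six to eight people, checking that they will finish without a click and that late guessing drops, then freeze the procedure. Don't pool the two existing runs or use either as your control. Run old and new lighting concurrently with random allocation, and report lone cracks, cracks alongside chips and false clicks separately, so a moving baseline can't pass for a lighting effect.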